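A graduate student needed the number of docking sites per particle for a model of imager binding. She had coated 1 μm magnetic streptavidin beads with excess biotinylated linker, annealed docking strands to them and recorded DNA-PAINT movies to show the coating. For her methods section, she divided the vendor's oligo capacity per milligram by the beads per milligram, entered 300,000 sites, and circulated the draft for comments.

Converting vendor capacity is customary, but it says little about what imagers can reach. Such beads can have only hundreds of accessible sites, roughly a thousandfold fewer. Evidence comes from one product, so she should measure hers. She should image entire beads with HILO and astigmatism, choosing concentration c and duration t so that k_on × c × t is near one. After merging consecutive localizations into binding events, she should simulate event totals for candidate site numbers and pick the number matching each bead. Her model must keep the same assumed on-rate.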